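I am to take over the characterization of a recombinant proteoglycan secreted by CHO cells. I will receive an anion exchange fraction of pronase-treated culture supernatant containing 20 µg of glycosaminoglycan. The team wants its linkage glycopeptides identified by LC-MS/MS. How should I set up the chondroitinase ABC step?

I'll clear out nucleic acids first. They can inhibit the lyase in rat insulinoma preparations, leaving mostly octasaccharides, so my fraction is at risk too.

That means 20 mU benzonase in 50 mM Tris-HCl, pH 8.0, 1 mM CaCl2 and 2 mM MgCl2, at 37 °C for 2 hours. Heat inactivation, a brief spin and three water washes of the supernatant on a 10 kDa filter follow. Only then does the lyase go in.

A hexasaccharide list would hide any longer survivors, so I'll search six to fourteen sugars regardless.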